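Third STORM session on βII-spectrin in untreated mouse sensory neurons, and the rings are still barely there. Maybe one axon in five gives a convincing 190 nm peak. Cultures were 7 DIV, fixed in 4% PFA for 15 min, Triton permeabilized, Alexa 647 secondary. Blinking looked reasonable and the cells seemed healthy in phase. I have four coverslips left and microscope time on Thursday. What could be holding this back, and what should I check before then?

My best bet is sparse labeling, since Alexa 647 can blink nicely while sampling too few spectrin molecules to show rings. Your fixation is standard, and 7 DIV should be old enough. Reopen your data and compare localizations per micron in good and bad axons. If the failures are sparse and speckled, suspect the stain. Use an antibody against the C-terminus, such as BD clone 42, at about 1:100 overnight at 4°C, with fresh secondary and a 10 minute postfix in 4% PFA.

Next is axon selection. Bundles superimpose rings out of register, and cultured DRG axons may be poorly periodic near the cell bodies even when healthy. Target thin, isolated distal axons, about 3 mm out if yours grow that far, and avoid varicosities and the last 40 µm before the tip. The effect of position is not firmly established, so check where your successes lay and image near and far fields on one coverslip.

If axons are dense but smeared, suspect drift or overlapping blinks. Reconstruct the first and last thirds of a movie separately, and correct the drift if they are offset or sharper than the whole. Also try autocorrelation on straight 2 µm segments, which reveals periodicity your eye misses.

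Before Thursday, stain two coverslips, one at 1:50 and one at 1:200, check for bright, continuous labeling, and hold two back. On the day, use fresh buffer and collect 40,000 to 60,000 frames with minimal 405 light. If you can, borrow mature hippocampal neurons to stain alongside. Rings there would point to your cultures, so try 10 to 14 DIV next.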